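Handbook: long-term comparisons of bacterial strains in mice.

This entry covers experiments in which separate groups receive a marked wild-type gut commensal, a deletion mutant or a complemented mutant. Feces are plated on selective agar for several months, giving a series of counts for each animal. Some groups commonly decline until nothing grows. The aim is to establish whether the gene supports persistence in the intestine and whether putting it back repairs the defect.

Base final colonization on gut contents at necropsy. Feces measure shedding, and a strain undetected there for two to three months can remain inside, sometimes at 10 to 100 times the fecal detection limit.

1. Keep all animals until a common endpoint, especially fecal-negative ones, because their carriage is unknown.
2. Take feces just before necropsy, so that shedding and carriage can be paired.
3. Collect proximal small intestinal, ileal, cecal and colonic contents separately with clean instruments. Pooling or carryover can hide a regional defect.
4. Weigh, homogenize, dilute and plate each sample. Use the same selective agar as for feces to keep counts comparable.
5. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), using milliliters and grams. Substitute one colony for each sample's detection limit, since scant contents raise it.
6. Report loads and the fraction of positive animals by segment, since defects may be local. Kruskal–Wallis and Dunn's tests suit strain comparisons in small groups.
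7. Judge rescue separately for shedding duration, internal load and distribution. A complement that stops shedding can still resemble the wild type inside, although a nonsignificant difference does not prove equivalence.
8. Confirm colony identity wherever feces and segments disagree, to exclude resistant residents. Call confirmed internal positives with negative feces "carriage without detectable shedding."
9. If selection relies on a plasmid, check a chromosomal marker, because plasmid loss mimics clearance.
10. Report wholly negative animals as having no detectable strain at those sites and limits, since smaller populations could remain.

With feces alone, report shedding duration and state that final carriage and its rescue in negative groups are undetermined. Necropsy is unnecessary if shedding is the only question. The evidence for hidden carriage is narrow and its cause is unsettled, so measure its frequency, size and location for your organism.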